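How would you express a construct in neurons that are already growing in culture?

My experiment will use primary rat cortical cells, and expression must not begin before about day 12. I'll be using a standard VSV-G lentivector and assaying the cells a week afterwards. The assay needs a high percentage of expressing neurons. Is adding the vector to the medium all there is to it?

I'd put hyaluronidase in at the same time. Plain vector leaves a good many neurons untransduced at that age, and the enzyme increases the percentage without using more stock. A matrix-digesting enzyme may sound harsh, but 10–30 U/mL alone produces no detectable excess of dead cells.

Buy the Type I-S preparation from bovine testes, dissolve it fresh, and allow at least two days of exposure. With 30 U/mL and an MOI of 30 on day 12, you can expect about 20 more positive neurons out of every hundred. Resist pushing the concentration, because 100 U/mL already kills cells in younger cultures.

For your first run, hold the vector constant across sister wells containing 0, 10 and 30 U/mL. Assess death three days later. After a week, assess neuron numbers, the expressing fraction and your actual assay, since we don't yet know whether treated neurons keep their normal form and function.

Pick the lowest concentration that helps enough. Skip the enzyme if it doesn't help, if you lose neurons or if it distorts the assay.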